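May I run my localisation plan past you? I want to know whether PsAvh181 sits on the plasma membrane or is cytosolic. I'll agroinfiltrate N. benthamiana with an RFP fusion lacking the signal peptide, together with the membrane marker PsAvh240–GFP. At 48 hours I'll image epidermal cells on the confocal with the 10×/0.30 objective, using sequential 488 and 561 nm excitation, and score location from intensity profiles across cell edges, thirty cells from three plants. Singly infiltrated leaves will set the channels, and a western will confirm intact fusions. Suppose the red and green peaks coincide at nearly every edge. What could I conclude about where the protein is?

Most of the materials should do only their intended jobs. Agroinfiltration can stress cells and raise autofluorescence, but the singly infiltrated leaves and sequential excitation address background and bleed-through. RFP could be cleaved from the fusion, which the western would reveal. Removing the signal peptide appropriately keeps the protein inside the cell, and the GFP marker supplies an outline.

The objective, however, also blurs that outline, which matters greatly in this tissue. A mature epidermal cell is mostly vacuole, with the cytosol pressed against the plasma membrane in a layer often only a few hundred nanometres thick. At a numerical aperture of 0.30, lateral resolution is roughly 1 µm and the optical section is roughly 10 µm or more. Distinguishing the locations by edge profiles would require a cytosolic layer around a micrometre thick or greater, whereas along most edges it is thinner. Expression in both neighbouring cells further merges their layers into a peak centred on the shared wall. Free RFP would therefore also coincide with the marker at nearly every edge, however many cells were scored.

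The result would show only that the fusion is present at the cell periphery, leaving plasma membrane and cytosol both possible. Deciding requires a high-aperture water objective, with free RFP as a soluble control. Signal in transvacuolar strands and around the nucleus would indicate a cytosolic pool, while a smooth outline without these, together with labelled Hechtian strands after plasmolysis, would support membrane localisation. Blotting soluble and microsomal fractions would provide an independent check.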